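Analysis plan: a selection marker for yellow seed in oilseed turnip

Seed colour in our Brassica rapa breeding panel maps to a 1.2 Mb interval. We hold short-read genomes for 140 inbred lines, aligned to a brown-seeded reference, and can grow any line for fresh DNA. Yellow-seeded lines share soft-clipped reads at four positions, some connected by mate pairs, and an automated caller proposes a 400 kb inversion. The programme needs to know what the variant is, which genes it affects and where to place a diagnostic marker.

**Rationale.** Designing a marker directly from the inversion call could target unchanged DNA. If yellow lines contain a segment the reference does not, its reads may be placed on short related repeats and clipped where similarity runs out. Such piles are precise and track seed colour, yet do not establish location. The frequency of this artefact is poorly known, so stages 3 and 5 will decide the matter for this locus.

**Stage 1. Inventory.** All clusters in the 1.2 Mb will be tabulated as candidates, together with mate and supplementary alignment coordinates.

**Stage 2. Sequence searches.** Retained and clipped read segments will be queried against the whole genome. Brief alignments, repeats shared among candidates and tails lacking a match will be flagged.

**Stage 3. Direct sequencing.** Every candidate, flagged or not, will be spanned by long-range PCR in yellow and brown lines and sequenced with long reads. Primers will sit in cleanly aligned flanks, and cycling will accommodate products far above reference length. We will use lines homozygous across the interval so that a short allele cannot mask a long one. Candidates matching the reference in yellow lines will be classed as probably intact. Failed amplifications will remain unresolved.

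**Stage 4. Reference amendment.** A consensus of the variant allele will be polished with short reads and placed according to its flanks. Junctions will be revised until yellow-line reads align straight through.

**Stage 5. Panel realignment.** All original positions will be reinspected. One added segment will be accepted as sufficient only if every cluster disappears and lines lacking it show a deletion. Remaining clusters will prompt reassembly or a search for another variant.

**Stage 6. Association.** Lines will be typed from coverage and junction reads, allowing for partial-length alleles. We will fit this genotype as a covariate and look for residual signal.

**Stage 7. Reporting.** Other Brassica genomes will help distinguish a gain in yellow lines from a loss in the reference. Markers will target verified junctions only, and any effect on pigmentation will require functional testing.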